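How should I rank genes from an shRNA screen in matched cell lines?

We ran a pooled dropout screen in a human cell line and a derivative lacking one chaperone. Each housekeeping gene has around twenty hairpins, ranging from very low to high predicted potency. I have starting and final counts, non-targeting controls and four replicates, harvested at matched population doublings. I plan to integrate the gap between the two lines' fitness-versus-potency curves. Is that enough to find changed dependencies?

Keep that score, but also test the gap at zero predicted potency, and accept hits from either test.

Think about a gene for which the parental cells barely tolerate any loss. Nearly all its hairpins drop to the assay floor. If the knockout makes it more sensitive still, those hairpins cannot fall further. Only the feeblest ones register the change, and your integral buries them under a long stretch with no difference.

Here is how I would run it.

1. Convert counts to log2 fold changes centred on the non-targeting hairpins, and rescale potency s to run from 0 to 1.
2. For each gene in each line, fit f(s) = B/(1 + exp(−H(s − M))). B sets the floor, H the slope and M the midpoint. Permit M < 0 and do not anchor the curve at the origin, because a prediction of zero does not guarantee zero knockdown. Keep uniformly depleted genes.
3. Define D(s) = f_knockout(s) − f_parent(s). Calculate both its mean and D(0) for every gene, substituting the lowest shared potency if your hairpins stop well short of zero. Negative means the knockout is more sensitive.
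4. Get 95% intervals from posterior draws that account for replicate variation. Flag a gene when either excludes zero, and adjust both sets of tests together for false discoveries.
5. List the union, noting sign and source. Do not prefilter by area, or you will discard the very genes you are trying to recover.

Scatter each measure for one line against the other. If the whole cloud leaves the diagonal, assess hits against that trend, bearing in mind that it could itself be biological.

One mispredicted or off-target hairpin can move an intercept, so look for several weak hairpins that agree and have detectable counts. Retest favourites with weak, strong and non-targeting hairpins. The weak one should distinguish the lines while the strong one hurts both. Those retests matter because the benefit is not well established for shRNA.

You will gain little if weak hairpins are neutral in both lines. If even they bottom out in both, use an earlier harvest or call the gene unresolved.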